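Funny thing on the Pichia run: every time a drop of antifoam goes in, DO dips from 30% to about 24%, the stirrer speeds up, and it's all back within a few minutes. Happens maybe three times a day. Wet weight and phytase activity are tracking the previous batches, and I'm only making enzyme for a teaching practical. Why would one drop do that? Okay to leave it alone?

Yes, leave it alone, as this is a normal response to antifoam. It makes small bubbles merge into larger ones, which have less total surface area and leave the broth sooner, so oxygen transfer drops while the cells keep consuming at the same rate. One drop is enough because it acts at the bubble surfaces, at parts per million. The stirrer then speeds up to compensate, and the effect fades as the antifoam disperses.

A few minutes at 24% is still above the usual 20% floor for Pichia, and your growth and phytase figures show that the cells don't mind. If the stirrer approaches its maximum late in the run, turn the airflow up a little so it can still recover. Save the DO trace, too, since it would make a nice oxygen transfer example for the practical.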